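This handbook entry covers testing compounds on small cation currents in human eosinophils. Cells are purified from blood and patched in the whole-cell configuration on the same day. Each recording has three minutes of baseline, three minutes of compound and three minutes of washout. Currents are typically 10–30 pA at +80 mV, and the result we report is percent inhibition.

The usual recipe relies on chloride replacement and a slightly hypertonic bath, but it can leave a growing anion current that masks inhibition. In neutrophils, dialysis activates this current without swelling, and even gluconate carries it. Eosinophils may differ, so run step 5 on pilot cells first.

1. Prefer amphotericin perforated patch when nothing needs pipette delivery, because it avoids the triggering dialysis. Watch for spontaneous oxidase activity.
2. Otherwise, include 100 µM NPPB during baseline, treatment and washout, because substitution alone is incomplete. Verify beforehand that it leaves the target current intact.
3. Use gluconate on both sides, with pipette ionic strength near 150 mM (half the sum of each ion's concentration times its charge squared). Swapping salt for sugar strengthens the anion current.
4. Supply 100 µM free Zn²⁺ to suppress proton current. Add extra zinc and calcium, because gluconate binds both.
5. At nine minutes, replace external gluconate with chloride, keeping free divalents equal and correcting junction potentials. Chloride permeates better, so extra outward current exposes unblocked anion channels.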